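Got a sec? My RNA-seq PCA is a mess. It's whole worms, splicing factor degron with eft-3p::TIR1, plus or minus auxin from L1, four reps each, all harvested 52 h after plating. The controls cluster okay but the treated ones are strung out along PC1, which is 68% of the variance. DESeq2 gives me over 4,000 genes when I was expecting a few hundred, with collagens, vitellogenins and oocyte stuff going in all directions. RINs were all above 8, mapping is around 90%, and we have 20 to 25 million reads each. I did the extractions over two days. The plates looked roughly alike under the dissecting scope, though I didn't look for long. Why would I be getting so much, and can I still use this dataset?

Most likely your treated worms are developmentally delayed, each replicate by a different amount. At 20°C, 52 hours is around the L4 to adult molt, when collagens swing sharply and vitellogenin and oocyte genes switch on. A few hours' lag can change thousands of genes and is easy to miss under a dissecting scope. The data are probably partly usable.

First, estimate each sample's age from its expression with the R package RAPToR, using a reference spanning L4 and young adulthood, and plot age against PC1. A tight relationship would confirm it. Also color the PCA by extraction day, and add that to the design if it matters, provided both groups were extracted on both days. If neither fits, check for uneven depletion by seeing whether intron retention tracks PC1.

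If the groups overlap in age, add estimated age as a DESeq2 covariate. If they don't, the model can't cleanly separate delay from treatment, so use RAPToR's reference comparison to find changes beyond those expected from age, and treat them as candidates. A stricter fold change cutoff won't help, because the stage effects are large. Run rMATS or IRFinder too, since splicing is closer to your factor's direct function, though some events are stage dependent and your depth will favor abundant transcripts.

For a clean answer, I'd repeat with a short depletion. Grow tightly synchronized worms without auxin, split each replicate at one stage, and give half 1 mM auxin and half vehicle for two to four hours, after confirming the protein is gone by then. Include the TIR1-only strain with and without auxin, balance extraction days, and aim for 40 to 60 million paired-end reads for splicing. If you need chronic depletion, harvest by stage and collect a short control time course. Either way, score vulval morphology by DIC in about 20 worms per sample at harvest, so you know they match before paying for sequencing.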